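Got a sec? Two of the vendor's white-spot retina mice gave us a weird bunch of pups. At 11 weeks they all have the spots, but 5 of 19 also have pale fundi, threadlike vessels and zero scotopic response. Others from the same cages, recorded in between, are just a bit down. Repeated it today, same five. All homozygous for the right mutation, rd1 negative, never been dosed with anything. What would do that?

Most likely a second recessive degeneration allele is segregating, with both parents carriers. If these are rd6 mice, suspect Pde6b rd10 first, though only genotyping will tell. Five of 19 is about a quarter, and the fundi and repeat ERGs rule out a recording problem.

1. Save DNA from the parents and all pups, and check for photoreceptor loss and detachment by OCT or histology.
2. Sanger sequence Pde6b exon 13 for rd10 (c.1678C>T), which the exon 7 rd1 assay misses. Expect T alone in the five and C/T in both parents. If negative, test rd3, then sequence genomes of two affected pups, a mild sibling and the parents, looking for shared homozygous variants.
3. If still unexplained, cross two affected mice. Uniformly severe pups support one recessive locus, while a spread suggests several modifiers.

Meanwhile, keep this family out of experiments and tell the vendor. Two thirds of the mild siblings would be carriers, so rebuild from genotyped or test-crossed breeders. Screen founders for rd1, rd8 and rd10, and check first litters by OCT at four and six weeks.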